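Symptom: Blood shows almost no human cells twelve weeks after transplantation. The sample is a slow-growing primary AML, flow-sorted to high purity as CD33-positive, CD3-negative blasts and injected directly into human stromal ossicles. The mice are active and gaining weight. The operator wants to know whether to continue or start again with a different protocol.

Weak grafts live mainly in ossicles, so blood often stays negative. Restarting intravenously makes sense when unsorted cells rely on OKT3 antibody alone, because locally injected T cells can survive and cause graft-versus-host disease before leukemia establishes. These blasts were purified, which removes that concern.

Continue to about 30 weeks with routine welfare checks. Then analyze each ossicle separately from mouse marrow, counting at least 1% human myeloid cells as engraftment and confirming patient mutations. Experience is limited and varies among labs, so verify T-cell absence with monthly CD3 staining.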